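It is easy to read a weak response to an added kinase as proof that it does little to heart muscle. Yet the phosphate-free troponin loaded into the muscle overnight may already have gained phosphate, probably from the tissue's own kinases, masking the effect.

Likewise, poor antibody binding to refrigerated respiratory syncytial virus need not mean a poor antibody. The targeted surface protein refolds within days, taking the binding site with it. Both materials leave their starting state before anyone uses them.

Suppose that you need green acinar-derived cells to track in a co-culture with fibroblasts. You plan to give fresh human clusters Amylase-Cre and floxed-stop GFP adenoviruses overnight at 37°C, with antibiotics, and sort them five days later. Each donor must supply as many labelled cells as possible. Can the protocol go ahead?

Here too, a lengthy step gives active material time to drift. Transduction is the overnight loading, and amylase promoter activity is the vanishing binding site. Warm cells turn duct-like, make too little Cre and lower your yield. Unlike the muscle and the antigen, these cells are stabilised by cold, which still allows adenoviral delivery. Revise the protocol:

1. On isolation day, suspend washed clusters in cold, serum-free Advanced RPMI.
2. Add each virus at a multiplicity of 100 and leave overnight at 4°C.
3. Wash, then plate at 37°C with 5% serum.
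4. Sort after five warm days, expecting nearly 30% labelling.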